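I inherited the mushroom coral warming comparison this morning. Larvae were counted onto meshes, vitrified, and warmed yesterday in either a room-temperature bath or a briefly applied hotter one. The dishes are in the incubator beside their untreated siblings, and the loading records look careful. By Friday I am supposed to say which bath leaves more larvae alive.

My denominators are sound, but is each swimmer one larva? Vitrified larvae can apparently break into pieces that look and move normally, so the more damaging bath could win on numbers.

I'll count only properly shaped bodies making forward progress. Then I'll photograph about 100 at random per group, untreated included, and compute (4/3)πb²c from half-length b and half-width c. My eyes won't suffice, since losing two thirds of the volume shortens a body by only about 30%. Wherever median volume falls well below controls, I'll treat the percentage as a ceiling and won't rank survival by it.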